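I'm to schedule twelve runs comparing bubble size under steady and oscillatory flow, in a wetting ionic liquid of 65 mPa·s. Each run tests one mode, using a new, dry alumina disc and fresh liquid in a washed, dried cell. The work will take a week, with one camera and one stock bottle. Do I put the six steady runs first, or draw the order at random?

A random order puts some controls after treatments, so I need to think about what could pass from one run to the next. Anything that retains a treatment's influence will blur the comparison. In this sort of liquid, a pulsed diffuser keeps making smaller bubbles once steady flow resumes, probably because of liquid held in its pores, and that shrinks the apparent effect of oscillation.

But this requires the control to use a disc that has been pulsed, and none of mine will. Each disc sees a single mode, and neither liquid nor a wet cell is handed on.

Putting the steady runs first would gain nothing, and any change in the stock over the week would line up with mode. I'll draw the order at random, six runs of each.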